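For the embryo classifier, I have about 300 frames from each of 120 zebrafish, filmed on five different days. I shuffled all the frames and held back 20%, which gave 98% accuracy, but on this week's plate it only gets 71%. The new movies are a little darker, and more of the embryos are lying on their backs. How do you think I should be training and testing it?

Split by filming day, keeping every embryo's frames together. Neighboring frames are nearly identical, so shuffling let the model recognize individuals it had already seen. You effectively have 120 examples, and 71% is the more realistic figure.

- Train on four days and test on the fifth, rotating through all five. Use separate embryos from the training days for tuning and early stopping.
- Take roughly every tenth frame and fine-tune a small pretrained network, such as ResNet-18, starting at a learning rate of 0.0001.
- Normalize each image's intensity, and augment with rotations, flips and brightness and contrast changes of about 30%.
- Add labeled embryos lying on their backs in every class, because rotating a side view cannot produce that view. If the phenotype is invisible that way up, flag them as unscorable or orient them in agarose wells.
- Average predictions per embryo over the stages when the phenotype is visible, and report recall for each class and the range across days.

To see what matters most, brighten this week's movies to match and rerun the existing model, then compare errors by orientation. Also check that each class appears on several days, or the model may be learning the session.

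If performance stays low, more embryos will help more than more frames. Since this week's plate is now guiding your choices, keep a fresh one for the final test.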